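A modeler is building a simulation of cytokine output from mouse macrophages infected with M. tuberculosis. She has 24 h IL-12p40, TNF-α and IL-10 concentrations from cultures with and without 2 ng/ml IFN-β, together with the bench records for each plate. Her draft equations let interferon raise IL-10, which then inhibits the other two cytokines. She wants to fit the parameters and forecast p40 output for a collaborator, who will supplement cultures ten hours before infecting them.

Start with what produces each reading. Preparation j has an infected baseline B(j). IFN-β given t hours before infection multiplies it by R(t), so, apart from noise,

C(j,t) = B(j) × R(t).

Dividing by matched untreated infected wells cancels the baseline and leaves R(t).

If interferon acted only through inhibitory IL-10, raising IL-10 would force R below one. Yet p40 and TNF-α fall with leads of 0–2 h and rise with leads of 8–12 h, while IL-10 increases under both. No fit of the draft equations can reproduce that. Priming may explain the rise, but it is unproven, so R must be estimated empirically.

She should therefore recover t from the records, group plates by lead and washout procedure, and average log[C(j,t)/B(j)] across independent preparations within each group. Exponentiating gives R(t). Her forecast is the collaborator's baseline times R(10), which should exceed one.

Support for the reversal is limited, so if long leads are missing, she should request 10 h and 0 h treatments side by side. Receptor deletion needs its own parameter, because without IFN-γ it also lowers p40.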